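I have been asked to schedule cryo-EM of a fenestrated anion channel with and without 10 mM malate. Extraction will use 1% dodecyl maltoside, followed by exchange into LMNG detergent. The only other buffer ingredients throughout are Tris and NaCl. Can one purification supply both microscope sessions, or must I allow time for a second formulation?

Both datasets will inherit one background, and a plentiful background ingredient can damp the response being measured. Concentrated MES buffer, for example, can cut lipopeptide output in Bacillus cultures, possibly through a contaminant.

With channels like mine, the candidate is cholesteryl hemisuccinate. Its sterol settles in the fenestrations and its succinate probably competes for the malate sites, leaving lipid-plugged structures whether or not ligand is added. That would justify repurifying. But it has to be in the preparation, and reading from extraction to final buffer, I find none. Both detergents are uncharged maltosides, with no carboxylate to mimic malate.

I will therefore schedule one purification, split the peak fraction, add malate to half and freeze both sets that day. The sessions can run back to back, followed by identical classification of pore contents.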